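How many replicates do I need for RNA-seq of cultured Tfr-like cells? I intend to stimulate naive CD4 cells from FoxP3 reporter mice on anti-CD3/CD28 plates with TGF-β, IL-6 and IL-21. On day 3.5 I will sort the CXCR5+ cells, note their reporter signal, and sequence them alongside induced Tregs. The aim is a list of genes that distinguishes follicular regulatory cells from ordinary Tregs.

Your gene list would really describe Tfh-like cells, however many replicates you ran. With IL-6 and IL-21 present, almost no FoxP3+ cells remain by day 3.5.

Drop both, and don't substitute IL-2, which suppresses CXCR5. From the start of stimulation, supply just 5 ng/mL TGF-β with anti-IFN-γ and anti-IL-4. Around 40% of cells should then express both markers at harvest. That is still a mixture, so gate on the reporter as well as CXCR5. Fix the medium first, then size your sequencing experiment around sorted double-positives from separate mice.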